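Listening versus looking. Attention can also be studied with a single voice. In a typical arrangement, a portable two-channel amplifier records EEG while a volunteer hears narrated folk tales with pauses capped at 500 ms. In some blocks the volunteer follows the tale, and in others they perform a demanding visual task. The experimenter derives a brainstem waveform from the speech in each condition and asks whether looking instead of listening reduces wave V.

Use identical tales in both tasks, counterbalancing order, because one narrator's stories can evoke different amplitudes. Before deconvolving, zero the EEG during every silence exceeding 490 ms, preserving the timing. Such pauses evoke cortical offset and onset responses that vary with attention. Left in, they smear into a slow shift across zero lag that can resemble a brainstem effect. Its size in this design is uncertain, so plot long negative lags with and without masking. Compare wave V only when the two baselines agree.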